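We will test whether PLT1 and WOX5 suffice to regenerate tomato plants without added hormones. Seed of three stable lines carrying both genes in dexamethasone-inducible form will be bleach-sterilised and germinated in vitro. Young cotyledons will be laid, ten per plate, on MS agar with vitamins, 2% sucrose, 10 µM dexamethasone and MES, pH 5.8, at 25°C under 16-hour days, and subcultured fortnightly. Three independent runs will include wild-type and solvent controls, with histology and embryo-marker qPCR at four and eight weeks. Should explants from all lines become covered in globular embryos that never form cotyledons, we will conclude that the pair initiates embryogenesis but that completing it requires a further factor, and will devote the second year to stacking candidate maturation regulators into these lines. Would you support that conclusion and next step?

An embryo in this experiment has to arise from a cotyledon cell, become globular, and then establish separate shoot and root domains, so I am asking what could stop it along that route. The globules might really be callus or root primordia, which is plausible with two root stem cell regulators. However, histology and embryo markers should largely distinguish those, while the wild-type and solvent controls address spontaneous responses. Agreement among three lines makes an insertion effect unlikely.

Could the medium be failing them? Fortnightly transfers should prevent starvation, and hormone-free MS with sucrose is a reasonable medium for embryo development. But each transfer also renews the dexamethasone. The embryos carry the same inducible genes as the explant, so PLT1 and WOX5 are being driven throughout the eight weeks, including when cotyledons should emerge.

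That matters because both normally become concentrated at the root pole. PLT1 promotes root identity, and WOX5 restrains differentiation. Keeping them active across the embryo could prevent its upper region from forming a shoot meristem and cotyledons, or push its cells into further rounds of embryo initiation. Explants covered in arrested globules are therefore just what I might see if the pair were sufficient but needed switching off. All three lines would share that problem, and the solvent controls cannot reveal it because they are never induced. Stacking maturation regulators could then consume a year fighting a block imposed by the protocol.

I would not yet support the conclusion or the stacking. I think continued induction is a serious risk, though I cannot be sure that removing it will yield plants. My one change is to move matched explants to dexamethasone-free medium after roughly one, two and four weeks, rinsing them and confirming that induced activity subsides, then score cotyledons and plantlets against continuously treated explants. A missing factor becomes a reasonable explanation only if arrest persists after withdrawal.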